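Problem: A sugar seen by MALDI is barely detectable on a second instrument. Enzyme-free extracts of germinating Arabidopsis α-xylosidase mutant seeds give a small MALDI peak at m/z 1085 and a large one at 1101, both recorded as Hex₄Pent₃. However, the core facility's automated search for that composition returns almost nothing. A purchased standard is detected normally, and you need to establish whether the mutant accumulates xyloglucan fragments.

Search high-resolution negative-mode LC-MS data for the ion 15.995 Da above each expected [M−H]⁻ mass. Here, that means extracting 1077.336 as well as 1061.341. Request such a run if the facility used only positive mode.

The likely fault is the target list. Free xyloglucan fragments in these seeds can be substantially oxidized, so a search for unmodified masses can miss the accumulation. The MALDI peak at 1101 is easily mistaken for a potassium adduct because the oxidized sodium adduct lies only 0.021 Da away. Deprotonated ions remove that ambiguity.

If 1077 is present, select it for MS/MS. A fragment at 941 means that the usual 120 Da cross-ring loss has become 136 Da, placing the oxygen on the reducing-end hexose. Ions at 131, 149 and 293 support xylosyl side chains, while 647 and 353 come from further backbone cleavage. Without usable fragments, keep the identification tentative.

Next, take your standard through the whole extraction to check for oxidation during handling. If neither form appears in the seed extract, check recovery and sample loading before concluding that the sugar is absent.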